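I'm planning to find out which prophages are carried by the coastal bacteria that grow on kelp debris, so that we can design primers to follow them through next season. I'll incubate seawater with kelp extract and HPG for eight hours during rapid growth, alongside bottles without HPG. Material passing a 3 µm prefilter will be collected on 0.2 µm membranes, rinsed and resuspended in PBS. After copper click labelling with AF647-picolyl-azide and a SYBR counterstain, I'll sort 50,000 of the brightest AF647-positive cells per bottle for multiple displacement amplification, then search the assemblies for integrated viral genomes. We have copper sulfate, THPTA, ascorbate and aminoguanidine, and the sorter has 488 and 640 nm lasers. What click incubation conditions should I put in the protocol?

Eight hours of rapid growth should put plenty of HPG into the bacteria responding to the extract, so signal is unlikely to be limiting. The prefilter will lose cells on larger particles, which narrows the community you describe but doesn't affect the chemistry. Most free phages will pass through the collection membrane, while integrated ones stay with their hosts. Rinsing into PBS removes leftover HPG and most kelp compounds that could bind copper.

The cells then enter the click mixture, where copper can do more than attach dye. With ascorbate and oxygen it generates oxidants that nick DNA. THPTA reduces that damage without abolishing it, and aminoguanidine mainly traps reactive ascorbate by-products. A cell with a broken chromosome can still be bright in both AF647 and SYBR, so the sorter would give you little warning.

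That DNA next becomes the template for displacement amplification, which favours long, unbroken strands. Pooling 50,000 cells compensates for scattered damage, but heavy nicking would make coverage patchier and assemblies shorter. Is heavy nicking likely under normal conditions, though? You already have the usual protective additives, and nothing about these rinsed cells suggests unusual sensitivity. The chemistry alone won't tell us the break frequency. What is known from experience is that bacteria labelled for about half an hour this way routinely yield workable assemblies after sorting and amplification. Your host-to-virus junctions are ordinary stretches of chromosome, present in many copies for the common strains, so they should survive as well as any other sequence.

There is therefore little reason to give up brightness. Equally, rapidly growing cells carry enough HPG that you needn't prolong the reaction to see them.

I would specify 30 minutes at room temperature, capped and in the dark, in PBS containing 100 µM copper sulfate, 500 µM THPTA, 5 µM AF647-picolyl-azide, 5 mM aminoguanidine and 5 mM fresh sodium ascorbate, added last. Wash three times in PBS, counterstain and sort that day. Put the no-HPG samples through the same reaction and use them to set the AF647 threshold. I am confident that this standard incubation suits your experiment.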